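Resistance testing is meant to tell wheat breeders which genes will protect a crop from bunt, a fungal disease. When seedlings are chilled for weeks and grown under glass, some genes that work outdoors appear useless. Prolonged cold probably weakens the resistance while favouring infection.

Broth tests are meant to guide antibacterial doses. Targocil, which blocks export of a staphylococcal wall polymer, stops growth in broth, yet far more can fail to hold that polymer down in serum. The cause is unknown. What the two cases share is a weakness seen in the laboratory that shrinks in more natural surroundings.

Now make a prediction.

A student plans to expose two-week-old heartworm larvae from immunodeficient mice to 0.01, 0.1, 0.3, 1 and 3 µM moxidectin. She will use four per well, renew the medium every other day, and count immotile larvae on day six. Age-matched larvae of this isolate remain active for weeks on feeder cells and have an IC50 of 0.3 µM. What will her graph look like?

To solve this, ask where her expectation comes from. It rests on organisms raised outside their normal surroundings, and those often tolerate less. Feeder cells correspond to the greenhouse and broth, and the mouse to the field and serum. Her graph will lie near zero throughout, and she might wrongly call the larvae resistant.

The size of the gap cannot be deduced from the analogies. Cultured larvae, though active, reach only about half the normal length and are probably frail. The mouse-reared IC50 is roughly 50–65 µM, an approximate figure but over a hundred times higher. She should extend two to three logs above the cultured value, using vehicle plus 0.3, 3, 10, 30, 60 and 100 µM. She should check solubility in complete medium first, and add 200–300 µM only if it stays dissolved.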